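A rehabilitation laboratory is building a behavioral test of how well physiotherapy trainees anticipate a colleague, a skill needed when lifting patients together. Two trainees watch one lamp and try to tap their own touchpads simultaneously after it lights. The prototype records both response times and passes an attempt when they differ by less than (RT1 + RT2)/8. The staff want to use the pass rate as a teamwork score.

1. Does passing demonstrate teamwork?

No. Top-speed reactions are naturally similar, so trainees can pass while ignoring each other.

2. What should change?

Tighten fast margins smoothly. Using seconds, take A = (exp(RT) − 1)/2.5 below 1.6 s, and otherwise A = RT. Pass raw gaps under (A1 + A2)/8. Warn trainees that speed increases difficulty, keeping the formula and breakpoint private.

3. Is that guaranteed to work?

No. The shortcut is only weakened, and labs' results differ. Test whether deliberate racers pass less often than pairs trying to coordinate.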